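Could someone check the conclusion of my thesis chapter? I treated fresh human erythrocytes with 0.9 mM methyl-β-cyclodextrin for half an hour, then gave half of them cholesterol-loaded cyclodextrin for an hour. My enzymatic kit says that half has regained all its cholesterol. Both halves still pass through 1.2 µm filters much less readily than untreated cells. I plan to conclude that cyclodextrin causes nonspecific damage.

Best answer: This pattern can arise when cholesterol re-enters the membrane without rebuilding the enriched domains along the curved rim. Your kit reads normal either way, so damage is not established.

Incubate live cells from each condition with 0.55 µM mCherry-D4 cholesterol probe for 25 minutes at 20 °C. Wash, attach briefly to poly-L-lysine, and image confocally straight away. Score each domain as peripheral or central. Unless their number and peripheral proportion return to control levels, write "content restored, organization not restored". Whether the missing domains cause poor filtration remains unproven.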